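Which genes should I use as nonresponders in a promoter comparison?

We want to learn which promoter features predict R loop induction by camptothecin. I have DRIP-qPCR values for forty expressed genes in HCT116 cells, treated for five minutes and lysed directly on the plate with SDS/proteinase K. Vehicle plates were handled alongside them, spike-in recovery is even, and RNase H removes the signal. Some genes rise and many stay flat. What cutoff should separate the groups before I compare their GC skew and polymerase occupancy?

Repeat the harvest with a drug washout before choosing any cutoff. Your flat group may contain real responders.

At the moment you added detergent, topoisomerase I was trapped on cleaved DNA near the new hybrids. Denaturing it made those reversible cuts permanent, which appears to let R loops unravel as DNA is extracted. Brief gains can vanish and lasting ones can shrink considerably. Your promoter analysis could therefore identify features that predict survival through extraction rather than induction.

Your controls cannot exclude this. Vehicle DNA largely escapes the nicking, the spike-in tracks the pulldown, and RNase H only verifies the signal that survived.

For the repeat, remove the drug after the pulse, rinse with PBS, and **return all plates to warm, drug-free medium for 15 minutes at 37°C** so that the enzyme can rejoin the strands. Only then aspirate and scrape into room-temperature SDS/proteinase K. Add the hybrid spike-in before the pulldown and calculate:

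Induction = (gene percent input / spike-in percent input) in treated cells ÷ the same quantity in vehicle cells.

Define your groups from these values and their replicate uncertainty, and state the recovery time alongside the pulse length.

Fifteen minutes is a starting point supported at relatively few loci, and the mechanism is unproven. Three checks will help before you commit to gene labels.

1. Run direct lysis beside recovery at highly transcribed genes. Recovery should increase the gains.
2. Track trapped enzyme in spare plates. Use 1% SDS without protease, sonicate, add 0.1 volume of 2.5 M KCl on ice, and assay your loci in the washed, deproteinized precipitate. If enrichment lingers, find the shortest wait that brings it near baseline.
3. Crosslink at the end of treatment for ChIP of inactive RNase H1. Hybrids can change during recovery, so this tests whether newly identified responders had already responded during the pulse.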